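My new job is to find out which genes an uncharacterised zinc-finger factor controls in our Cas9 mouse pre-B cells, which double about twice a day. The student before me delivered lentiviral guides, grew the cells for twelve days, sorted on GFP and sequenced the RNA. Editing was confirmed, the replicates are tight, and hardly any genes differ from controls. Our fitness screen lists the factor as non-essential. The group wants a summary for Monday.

Writing "this factor regulates little" would mistake a quiet day 12 for a quiet twelve days. A broad response can appear on days 3–5 and be gone by about day 7, perhaps through compensation or overgrowth by functional cells. Neither tight replicates nor the screen excludes that.

GFP only tells me that a cell carries a guide. With a null fraction f and an r-fold change in those cells, the pool changes about (1 − f + fr)-fold. A fourfold decrease at f = 0.2 would look like a 15% dip.

So Monday's summary says "inconclusive", and I repeat earlier. I will harvest on days 2, 3, 4, 5 and 7 with three guides and time-matched non-targeting and cutting controls. If I can afford only one harvest, it is day 4. Each time, I will measure frameshifts, protein and the guide-positive fraction relative to cells without Cas9. I want the earliest signature that reproduces across guides, before dropout.

Not every lab sees fading, so the series must show whether our cells do it.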